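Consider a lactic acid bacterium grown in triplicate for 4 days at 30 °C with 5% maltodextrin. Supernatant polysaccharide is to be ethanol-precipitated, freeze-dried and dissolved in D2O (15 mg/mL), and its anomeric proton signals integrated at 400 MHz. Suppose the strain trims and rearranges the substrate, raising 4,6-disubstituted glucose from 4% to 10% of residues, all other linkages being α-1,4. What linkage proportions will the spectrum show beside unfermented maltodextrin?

An anomeric proton reports mainly on the bond made by its own residue's C1. Glucose linked α-1,4 to the next residue resonates near 5.35 to 5.40 ppm, while glucose linked α-1,6 resonates near 4.96 to 4.98 ppm. Each 4,6-disubstituted residue carries one side chain attached through an α-1,6 bond, so each branch contributes one proton to the latter signal. Raising branch points from 4% to 10% of residues therefore raises that signal in proportion.

Linear α-1,6 chains give a signal in almost the same place, and routine integration at 400 MHz will not reliably separate the two. This would matter if the increase were taken as evidence of linear chain synthesis, since here it appears with no such chains present. It does not distort the requested proportions, however, because a branch linkage is a true α-1,6 linkage and is counted correctly.

Trimming also creates reducing ends, but these resonate separately, near 5.22 and 4.65 ppm, and can be excluded. Even at an average chain size of 20 residues, using linkages instead of residues as the denominator only changes 10% to about 10.5%. Residual water, near 4.75 ppm at room temperature, could disturb the smaller integral, but freeze-drying reduces it and warming the sample moves it further away. At 15 mg/mL there is ample signal.

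The spectrum should show about 90% α-1,4 and 10% α-1,6 linkages for the fermented material, beside about 96% and 4% for unfermented maltodextrin. That is a rise of six percentage points, or 2.5-fold, with the integral ratio falling from 24:1 to 9:1. It should be reported as total α-1,6 linkage, with methylation analysis needed to show experimentally that the increase consists of branch points.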